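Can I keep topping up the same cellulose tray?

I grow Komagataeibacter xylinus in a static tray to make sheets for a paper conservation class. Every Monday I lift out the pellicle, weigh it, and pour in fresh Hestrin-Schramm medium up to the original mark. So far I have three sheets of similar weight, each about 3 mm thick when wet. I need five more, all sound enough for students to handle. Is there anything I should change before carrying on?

You can carry on with your present routine.

Adding medium causes trouble when the pellicle stays in the vessel, as it does when someone wants a single thick slab. The floating mat gets heavier, a feed as shallow as 1 mm can put it under, and the bacteria start another mat above it. The result is a pile of unbonded sheets. The remedy there is to let the first mat grow into steel mesh of about 1 mm aperture, held rigidly at the initial surface.

You take the pellicle out before you pour, so there is nothing in the tray to submerge. The new one that forms at the surface is simply next week's sheet, and anchoring it would only make it harder to lift.

Keep harvesting with sterile tools, refill to the mark with sterile medium, and leave the tray still for the week. Wash each sheet and dry it flat. Keep recording the weights too, and restart from fresh inoculum if they fall steadily or you see contamination.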